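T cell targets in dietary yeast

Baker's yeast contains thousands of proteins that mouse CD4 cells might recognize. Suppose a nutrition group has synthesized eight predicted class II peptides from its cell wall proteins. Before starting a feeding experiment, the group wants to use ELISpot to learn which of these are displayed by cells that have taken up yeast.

A recall assay needs enough responders to count. After immunization with whole yeast, an epitope recognized by one cell in 100,000 would give just five spots per 500,000 cells.

Therefore, expand the responders first by immunizing separate groups with each peptide in adjuvant. Offer their CD4 cells killed yeast in some wells and peptide in others. Peptide wells establish successful priming, while yeast wells establish natural presentation. Both background-corrected counts must surpass those from adjuvant-only animals.

This approach rests on limited bacterial work, so confirm hits by tetramer staining after feeding.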